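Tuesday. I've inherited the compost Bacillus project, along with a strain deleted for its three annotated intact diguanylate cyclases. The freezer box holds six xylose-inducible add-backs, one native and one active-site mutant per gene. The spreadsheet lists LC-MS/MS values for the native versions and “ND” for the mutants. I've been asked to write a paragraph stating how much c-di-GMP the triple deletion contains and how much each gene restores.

Which row actually describes the triple deletion? None does, since every sample expresses an added protein. A dead cyclase can take a pool near wild type down past detection, so those NDs cannot be my baseline. For now I can only write “undetermined.”

I need empty vector in both the deletion strain and wild type, grown beside all six add-backs with the same xylose, antibiotic and harvest point. Subtracting the empty-vector deletion value from each native value will give what that gene restores. Doing likewise for the mutants will show any suppression, with ND treated as an upper bound. I shouldn't presume it happens in Bacillus, given sparse evidence and mixed experience elsewhere. This run will tell me.

If c-di-GMP is still there, something makes it. I'll search the pseudogenes for cyclase domains left whole after an early stop, with possible restart codons nearby. I'll express candidates against vector and domain-deleted controls, then knock out positives and compare with the triple mutant. A riboswitch reporter time course in two media will be my cross-check.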